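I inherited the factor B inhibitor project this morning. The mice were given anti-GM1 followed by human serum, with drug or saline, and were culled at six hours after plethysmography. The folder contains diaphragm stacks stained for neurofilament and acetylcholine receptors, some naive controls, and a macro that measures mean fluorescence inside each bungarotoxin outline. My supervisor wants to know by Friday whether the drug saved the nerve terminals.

Neurofilament can be broken and still stain brightly. At six hours the debris may be sitting exactly where the branches were, and the macro would read it as surviving axon. I could end up dismissing a useful drug.

What I need to record is continuity. I'll put a few injured and naive images side by side, see whether there is breakage, and write down my rules. Then I'll ask someone to rename the files, and mark 100 or more endplates per mouse before turning on the neurofilament channel.

Connected, clearly drawn branches get "normal". Scattered bits get "fragmented", even when they fill the outline. Background alone gets "absent". I'll scroll through the planes whenever a gap is uncertain.

Friday's figure will show normal terminals as a percentage of all three categories, with one dot per mouse. The other categories and the macro output can go underneath. If fluorescence looks unchanged in mice that were breathing badly, that is a reason to look harder at shape. I also want a colleague to rescore the images blind.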